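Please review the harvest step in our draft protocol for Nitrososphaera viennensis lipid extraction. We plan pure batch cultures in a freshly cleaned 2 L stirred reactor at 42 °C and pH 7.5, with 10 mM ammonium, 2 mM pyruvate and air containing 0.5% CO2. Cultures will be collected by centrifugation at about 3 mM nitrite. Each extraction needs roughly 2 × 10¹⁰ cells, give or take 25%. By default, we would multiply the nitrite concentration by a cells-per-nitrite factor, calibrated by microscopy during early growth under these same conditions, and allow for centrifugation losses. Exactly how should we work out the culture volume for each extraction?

We are using nitrite as a running total of energy metabolism, so we need the cell yield from early growth to hold at 3 mM, within about 25%.

Could the culture become limited before then? We still have about 7 mM ammonium, and oxidizing 3 mM takes only 4.5 mmol of oxygen per liter over days, which aeration easily supplies. Fixing roughly one carbon per ten nitrogens requires about 0.3 mM carbon, against continuously replenished bicarbonate in the millimolar range. Pyruvate at 2 mM should comfortably scavenge the peroxide produced. At pH 7.5, free nitrous acid is only around 0.15 µM, giving us little reason to expect substantial uncoupling of growth from oxidation.

Could nitrite misreport the oxidation? A pure culture has no nitrite oxidizers, and nitrogen going into biomass or gaseous by-products is a small fraction already included in the calibration. Stripped ammonia never enters our count, and evaporation concentrates cells and nitrite together.

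Could the cells be on the walls? Taking a rough, recalled density of 10⁸ cells per ml, we have 2 × 10¹¹ in the reactor. Hiding a quarter of them on some 1,000 cm² would take 5 × 10⁷ per cm², a sizable fraction of a monolayer everywhere. That is plausible after prolonged continuous operation, but unlikely during one batch in a freshly cleaned vessel. Centrifugation losses could be appreciable for such small cells, but we already allow for them.

None of these is likely to exceed our tolerance, so we can use the default. The volume in liters is 2 × 10¹⁰ divided by the product of Y, ΔN and R. Here Y is our calibrated yield in cells per mmol of nitrite, ΔN is the measured harvest nitrite in mM minus any starting nitrite that did not arrive with its cells, and R is the fraction recovered by centrifugation.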